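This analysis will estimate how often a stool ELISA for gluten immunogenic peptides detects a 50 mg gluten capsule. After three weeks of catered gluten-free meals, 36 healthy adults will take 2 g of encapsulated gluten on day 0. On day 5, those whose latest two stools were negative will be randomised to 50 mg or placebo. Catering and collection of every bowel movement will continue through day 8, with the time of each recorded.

Positive stools on days 6 to 8 can arise from either dose. Excretion after 2 g is intermittent and can resume after several negative days, a week or more after ingestion, at concentrations like those following 50 mg. Crediting every later positive to the small capsule would therefore inflate its detection rate despite the entry requirement.

We will time each positive from both doses, using windows of 0.5–3 days for 50 mg and 0.5 to at least 8 days for 2 g. Because the first window lies wholly inside the second, every positive recipient will be recorded as "indeterminate, possible carryover". We will report rates counting them as detected and then as undetected, and state that the design cannot isolate the small dose in any individual.

The windows rest on thin evidence, so the placebo arm will measure carryover directly. With q the proportion positive after 50 mg and c the proportion positive after placebo over the same hours, we will estimate true detection as p = (q − c)/(1 − c). This group estimate assumes that the two sources act independently.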